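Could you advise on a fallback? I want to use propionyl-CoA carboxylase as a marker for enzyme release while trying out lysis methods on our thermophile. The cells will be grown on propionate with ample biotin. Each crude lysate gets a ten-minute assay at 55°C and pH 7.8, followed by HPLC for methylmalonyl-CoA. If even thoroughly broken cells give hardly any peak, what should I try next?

The usual suspect would be an enzyme starved of its biotin cofactor, but your medium supplies plenty. I'd look at the time your product spends loose in the lysate. A compound that nothing protects keeps reacting after it is made, so a late measurement finds too little of it and too much of what it becomes. Fish breeders face a similar clock: sole semen loses motility within minutes if left undiluted, probably because urine in it triggers the sperm early.

For you, the perishable item is methylmalonyl-CoA and the harmful surroundings are the hot lysate. You could reject a perfectly good lysis method for seeming to release no active enzyme.

The thioester can be hydrolysed faster than it accumulates, without going any further along the pathway, so try its own free acid first. Repeat the assay with 40 mM [¹³C]bicarbonate, stopping samples at 0, 5 and 10 minutes. Dry them under nitrogen, treat with equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C, and run GC-MS. Active lysates should show increasing [¹³C]methylmalonate that needs ATP and propionyl-CoA. Before ranking lysis methods by that signal, calibrate its recovery and account for remaining thioester and downstream products.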